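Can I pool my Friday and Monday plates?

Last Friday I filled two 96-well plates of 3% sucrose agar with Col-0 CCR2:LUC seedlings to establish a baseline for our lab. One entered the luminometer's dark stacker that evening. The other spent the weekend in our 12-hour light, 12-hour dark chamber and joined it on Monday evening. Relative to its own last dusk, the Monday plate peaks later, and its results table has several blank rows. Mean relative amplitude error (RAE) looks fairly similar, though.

Best answer: Keep them separate, because the weekend was effectively a treatment. Light/dark cycles spent in the wells can progressively weaken the rhythms you later record in darkness, and each pushes phase back by around an hour. Friday's plate is the better baseline.

The similar averages are misleading if those blank rows are failed fits, since the poorest rhythms have then been left out. Refit both plates over an equivalent window of three or more cycles, give every failure an RAE of 1, and average over all seedlings. For instance, if a quarter failed and the rest averaged 0.4, the inclusive mean would be 0.75 × 0.4 + 0.25 = 0.55. Show the failure percentage too.

The real fix is your schedule. Sow separately for each start date, keep seedlings on growth plates until about day six, and load them shortly before the dusk when recording starts.

This effect has not been widely replicated, and your Monday seedlings were also older. To check it, compare stays of zero to three cycles in seedlings of equal age at recording.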